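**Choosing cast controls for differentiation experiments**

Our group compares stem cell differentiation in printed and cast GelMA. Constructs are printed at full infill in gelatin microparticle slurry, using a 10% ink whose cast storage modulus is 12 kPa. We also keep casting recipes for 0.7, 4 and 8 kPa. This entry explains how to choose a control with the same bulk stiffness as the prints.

1. Divide the ink's cast modulus by 15–20, giving roughly 0.6–0.8 kPa. Even fully filled prints can soften this much or more, probably because embedded slurry melts and leaves pores.
2. Provisionally choose the 0.7 kPa recipe. Small dilution and porosity allowances would point to 4 kPa, leaving a stiffness mismatch that could confound differentiation results.
3. Before committing cells, measure three independent batches of released prints beside the candidate control under identical conditions. The divisor has limited support, so let those readings decide the final recipe.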